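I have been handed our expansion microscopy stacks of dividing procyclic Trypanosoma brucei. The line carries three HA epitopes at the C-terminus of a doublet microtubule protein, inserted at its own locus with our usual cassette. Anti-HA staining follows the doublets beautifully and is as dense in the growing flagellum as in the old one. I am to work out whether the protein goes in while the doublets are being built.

My stacks only time the HA fusion, however good the resolution. The cassette replaced the 3′ untranslated region (UTR), which often controls expression, and the epitopes could disturb binding. Either might let a normally late protein reach the right place early. I don't know how often that happens, so I will check. I'll put HA on the N-terminus, keep the native 3′ UTR, and compare background-subtracted signal per micrometre in each cell's two flagella. Equal staining again would support entry during assembly. A stronger old flagellum would suggest late addition, which I'd test in untagged cells with an antibody against the protein.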